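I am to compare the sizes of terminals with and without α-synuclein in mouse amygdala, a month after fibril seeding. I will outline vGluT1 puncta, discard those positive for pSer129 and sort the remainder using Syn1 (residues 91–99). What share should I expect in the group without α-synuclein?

I would be defining absence by one probe's failure to bind an aggregating protein, and packed molecules can escape a probe. Huntingtin clumps look hollow with one antibody and solid with another, probably because the first site is less available inside.

Syn1 binds at the fibril core's border, and discarding pSer129 puncta does not exclude masking. Many terminals, perhaps most, may score negative while still containing protein, which would muddle my size comparison.

I need to confirm that depletion with a C-terminal antibody (130–140), using adjacent sections without pSer129 and including unseeded controls. On thin evidence, I expect both antibodies to show intensity down by roughly a third or more, but the C-terminal one to leave most terminals positive. I will not call Syn1-negative terminals empty.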